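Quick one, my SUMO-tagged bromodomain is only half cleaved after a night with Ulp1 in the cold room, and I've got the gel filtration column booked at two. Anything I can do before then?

Yes, add more Ulp1, ideally a fresh aliquot at about 1:50 by mass, with 1 to 2 mM fresh DTT, and leave it at room temperature for an hour or two. If salt is above about 300 mM or elution imidazole is still present, dilute or desalt first, as both can slow cleavage.

Run a gel around noon. If the ratio hasn't budged, the remainder is probably aggregated or has an inaccessible junction, so take the half you have.

Assuming tag and protease are His-tagged, pass the mixture over nickel in about 20 mM imidazole and keep the flow-through, because gel filtration won't separate SUMO well from a bromodomain. Concentrate, spin for ten minutes, and load.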